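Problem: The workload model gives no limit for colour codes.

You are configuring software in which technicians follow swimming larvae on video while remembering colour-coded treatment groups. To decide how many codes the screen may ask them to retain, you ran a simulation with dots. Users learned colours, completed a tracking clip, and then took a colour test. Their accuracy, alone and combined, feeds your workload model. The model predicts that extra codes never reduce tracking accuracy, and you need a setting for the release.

Cause: Such data arise when one task is sandwiched between the start and end of another. Users may concentrate on the clip and let the stored colours fade, so the whole penalty is recorded against memory. The model then treats tracking as immune. Calibrated difficulty does not prevent this, nor does taking the tracking response first.

Remedy: Replace the input data with measurements in which neither task surrounds the other. Steps 2 to 4 are the crucial change.

1. Set dot speed and colour count for each user. Allow about 50 wide-ranging trials plus 50 near threshold for each task, aiming at 70% correct so that practised performance settles near 75%.
2. Launch both tasks at once, displaying colour discs and rings around five of ten black dots for about 1.2 seconds.
3. Clear the rings, turn the stationary discs white and move the dots for several seconds. Maintain at least 2.5 degrees between all objects.
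4. Halt the dots and deliver both probes together. One ringed dot has a 50% chance of being a target, and the restored colours have a 50% chance of including a new one. Only then reveal the single, randomly selected question.
5. Run matching single-task blocks in which users ignore one set. Accumulate about 250 responses per user for each task under single and dual load.
6. Fit a logistic regression per user with task, load and their interaction. Give the model both costs, each calculated as ln[p/(1−p)] alone minus ln[p/(1−p)] combined, where p is accuracy.

Verification: Make sure baselines are below ceiling and the average does not conceal opposing individual patterns. A persistently one-sided cost calls for another look at timing and priorities.

Limits: The evidence base is small, and these costs do not separate encoding from storage. They apply to the loads tested, so try your proposed code limit with real larval footage before release.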